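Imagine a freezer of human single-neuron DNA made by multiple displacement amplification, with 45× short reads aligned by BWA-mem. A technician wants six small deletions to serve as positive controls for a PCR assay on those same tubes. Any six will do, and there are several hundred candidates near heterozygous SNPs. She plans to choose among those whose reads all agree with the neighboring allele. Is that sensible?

A real deletion is copied along with its chromosome's SNP allele, whereas a chimera formed during amplification usually leaves intact copies bearing that allele too. Perfect linkage therefore enriches for real events. In such data it also rejects about 30% of phaseable germline deletions, which matters when counting or cataloguing them. Here, however, any six suffice, and hundreds of candidates leave ample choice. Tolerating a conflicting read would add false calls to gain deletions she doesn't need. She should keep perfect linkage, choose six well-supported candidates and confirm them by amplicon sequencing.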